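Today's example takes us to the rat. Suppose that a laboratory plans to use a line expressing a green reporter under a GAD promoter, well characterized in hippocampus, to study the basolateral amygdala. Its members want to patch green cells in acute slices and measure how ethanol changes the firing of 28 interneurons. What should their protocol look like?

Their first job is to find out what green means in the amygdala, because selectivity in hippocampus does not establish it anywhere else. Mice give us a concrete reason to care. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, about a third of green cells stain for the principal neuron marker CaMKII, and about a quarter of those patched are principal neurons. Pool by color there, and a drug response you attribute to interneurons partly belongs to excitatory cells. Whether this rat line behaves similarly is unproven, so we borrow the mouse procedure as a starting point and measure the share afresh.

Take amygdala sections from about three rats, and co-stain for CaMKII and either GABA or GAD67. In the mouse tissue, Abcam ab52476 works at 1:250, so try that first. Look at the neighboring principal neurons before you score anything, since a weak stain makes any reporter look clean. Then examine about 100 green cells per rat. Call the fraction with CaMKII and without the GABAergic marker p. Notice why we include CaMKII: with interneuron markers alone, a principal neuron simply looks like an interneuron you have failed to classify.

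If nearly all the green cells are GABAergic and lack CaMKII, fluorescence is a reasonable guide, and the laboratory can proceed as planned.

Now suppose instead that p came out at one fifth. The first thing to try would be at least N/(1 − p) recordings, and 28 divided by 0.8 is 35. More importantly, each cell would need its own identification. Record its firing pattern before adding ethanol, fill it with 0.2% biocytin, and check that the recovered morphology agrees with the firing, as it does in the mice. Don't judge by soma size, since CCK basket cells are also large. Report principal and unidentified cells on their own, and calculate the ethanol effect from the identified interneurons.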